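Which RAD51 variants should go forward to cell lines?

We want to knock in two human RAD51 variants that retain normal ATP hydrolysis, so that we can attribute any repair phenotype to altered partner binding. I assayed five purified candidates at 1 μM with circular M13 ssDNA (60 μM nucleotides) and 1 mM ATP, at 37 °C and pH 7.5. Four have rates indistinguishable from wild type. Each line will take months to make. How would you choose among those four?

Your reactions contain 60 nucleotides per protomer, about twenty times what RAD51 can cover. Wild-type ATPase activity peaks near 3 nucleotides per protomer and falls as more ssDNA is added. Variants need not fall in proportion, so one with little more than half the normal turnover could match your depressed control. You could then spend months attributing a hydrolysis defect to partner binding.

Rebuild the shortlist this way:

1. Keep each protein, including wild type, at 1 μM and ATP at 1 mM. Measure initial rates with 0, 1, 2, 3, 4, 6, 10 and 30 μM nucleotides. This step matters most, because it shows where your control is fully active. Flat rates at 30, 60 and 120 μM would not establish that.

2. Compare the position and height of each peak. A lower peak at the wild-type ratio, which more DNA cannot rescue, argues against weak binding as the explanation. A peak at a higher ratio suggests impaired binding or assembly. For such a candidate, recheck its concentration, measure binding independently and report the entire curve.

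3. Examine the zero- and low-DNA rates. Record absolute rates as well as fold stimulation, since a variant can combine high basal activity with a low maximum.

4. At the shared optimum, vary ATP from about 5 μM to 1 mM in triplicate. Fit v = kcat[E][ATP]/(Km + [ATP]), with [E] as the protomer concentration. Your present assay could miss a severalfold change in Km.

Choose candidates that resemble wild type in peak position, basal rate, kcat and Km. Test their strand exchange too, because ATPase activity does not reliably predict it.

The evidence for this masking is narrow, and the cause of the decline is unknown. Your titration will show whether it affects these proteins in your buffer.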